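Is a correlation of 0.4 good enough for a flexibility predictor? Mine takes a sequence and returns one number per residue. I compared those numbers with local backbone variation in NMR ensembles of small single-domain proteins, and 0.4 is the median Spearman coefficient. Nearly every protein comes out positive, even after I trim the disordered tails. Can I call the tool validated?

Testing correlations against zero is customary, but it rewards anything that recognizes loops, which remain more variable than helices and strands after you trim tails. That could explain your entire 0.4.

Predict secondary structure from each sequence and make a dummy profile with helix = 1, strand = 2 and coil = 3. Score it exactly as you scored your tool, averaging tied ranks. Your tool should win significantly in a Wilcoxon signed-rank test paired by protein. For scale, about 0.7 is excellent, even for simulations that start from a known structure.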